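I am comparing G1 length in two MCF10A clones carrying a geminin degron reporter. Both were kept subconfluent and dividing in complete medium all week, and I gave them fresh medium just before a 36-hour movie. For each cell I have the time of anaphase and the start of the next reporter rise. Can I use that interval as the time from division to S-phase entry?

A geminin reporter begins accumulating when APC/C-Cdh1 switches off, which in cycling cells is roughly when replication begins. The two events separate in the first cycle after mitogen starvation, when detectable EdU incorporation in MCF10A trails the rise by about an hour. Your clones were dividing in complete medium throughout, so the medium change was routine feeding.

Go ahead and calculate G1 length as onset time minus anaphase time, with no offset. Detect onset the same way in both clones, and compare their distributions across your biological replicates.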